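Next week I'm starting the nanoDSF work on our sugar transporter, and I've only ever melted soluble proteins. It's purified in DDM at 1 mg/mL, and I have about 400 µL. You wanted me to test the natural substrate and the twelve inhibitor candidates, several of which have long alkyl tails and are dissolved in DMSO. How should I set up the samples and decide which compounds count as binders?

I'd use 0.2 mg/mL protein in your purification buffer. At 12 µL per sample, you have about 160 capillaries' worth.

- Melt protein alone first, with and without 2% DMSO, from 20 to 95°C at 1°C/min. Increase to 0.5 mg/mL if the transition is weak.
- Keep DDM constant, typically 0.02 to 0.03%, and match DMSO throughout.
- Test substrate at 1, 10 and 50 mM, since sugars often bind weakly, alongside a nontransported sugar.
- Run inhibitors at 10 and 100 µM in duplicate after 20 minutes' incubation, with compound-only blanks and at least four DMSO references per run. Spin before loading and avoid bubbles.

Call a provisional binder when the shift exceeds both 1°C and three control standard deviations, then confirm with a titration. Inspect the individual wavelengths and scattering, if available, as well as the 350/330 ratio.

The alkyl tails are the main trap, because they enter micelles and can shift Tm either way without specific binding. Counterscreen against an unrelated membrane protein in DDM, or try an inactive analogue with the same tail. Extra DDM can weaken real binding too, so that test alone won't settle it.

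Confirm hits by transport inhibition or substrate competition. If nanoDSF gives no clear transition, fall back on heating aliquots and measuring the surviving size-exclusion peak.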